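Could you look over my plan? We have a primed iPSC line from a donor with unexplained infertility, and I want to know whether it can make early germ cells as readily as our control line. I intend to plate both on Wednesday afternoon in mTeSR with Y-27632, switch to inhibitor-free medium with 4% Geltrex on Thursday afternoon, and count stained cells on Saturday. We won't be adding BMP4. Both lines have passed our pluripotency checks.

Move the first Geltrex feed to Wednesday, two hours after plating. Matrix given that early produces germ cell-like cells alongside the amnion-like cells that induce them. By Thursday you would get epiblast-like or amniotic cysts without germ cells, so both lines could look defective.

Plate single cells at 30,000 cells/cm² on wells coated with 1% Geltrex, using mTeSR with 10 µM Y-27632. Two hours later, gently exchange this for cold-mixed mTeSR with 4% (v/v) Geltrex, still containing 10 µM Y-27632. Drop the inhibitor 24 hours after plating, and supply fresh Geltrex medium every day.

On Saturday, divide the number of cells co-expressing TFAP2C, SOX17 and NANOG by the total. A responsive line should give a few percent. For a negative control, add 500 nM LDN193189 for the first two days.

The best interval is only roughly known, so include 2, 12 and 24 hour additions for each line before blaming the donor's cells. A positive result shows early specification, but does not show that the cells can form gametes.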